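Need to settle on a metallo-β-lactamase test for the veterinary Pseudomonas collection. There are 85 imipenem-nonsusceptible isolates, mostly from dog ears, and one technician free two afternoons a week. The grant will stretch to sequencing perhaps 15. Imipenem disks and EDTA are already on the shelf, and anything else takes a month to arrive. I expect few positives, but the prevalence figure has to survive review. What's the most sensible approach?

Screen all 85 with the imipenem-EDTA combined disk test and use your sequencing to confirm the positives. The screen is sensitive, but EDTA itself can inhibit Pseudomonas, so at low prevalence many hits may be false. Most of your resistance will probably be due to OprD loss.

Swab Mueller-Hinton agar with a 0.5 McFarland suspension and place two 10 µg imipenem disks about 25 mm apart. Add 4 µL of 0.5 M EDTA, pH 8 (about 750 µg), to one, and the same amount to a sterile blank disk or filter paper disk. After 16 to 18 hours at 35°C, an increase of at least 7 mm over imipenem alone is presumptively positive, though a large zone around EDTA alone makes it doubtful. Include P. aeruginosa ATCC 27853 and a known VIM or IMP producer in each run, borrowing them if necessary. With consecutive afternoons, setting up late and reading early, about 20 isolates a week finishes the job in five weeks.

Order meropenem disks and tryptic soy broth now for the modified carbapenem inactivation method, which uses a 10 µL loopful for Pseudomonas. Run it on positive and doubtful isolates as an independent check before spending sequencing slots. Its four-hour incubation needs an early start. If more than 15 candidates remain, PCR for VIM, IMP and NDM is the cheapest way to resolve them.

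Sequence the convincing positives first, then the discordant ones, and spend any spare slots on screen negatives with high ceftazidime resistance, where a missed producer is likeliest. Freeze everything before repeated subculture.

For review, fix your cutoff beforehand, count one isolate per animal and report screen-positive and gene-confirmed numbers separately. Give prevalence among imipenem-nonsusceptible isolates with an exact 95% confidence interval. Even zero out of 85 is a useful result, with an upper limit of about 4.2%.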